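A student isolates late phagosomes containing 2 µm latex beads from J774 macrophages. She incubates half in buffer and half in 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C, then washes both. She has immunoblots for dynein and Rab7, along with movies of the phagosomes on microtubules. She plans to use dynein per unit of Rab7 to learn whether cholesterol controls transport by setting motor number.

**1. What will her ratio tell her?**

It will mostly report Rab7 loss. Relative to control, it equals the fraction of dynein retained divided by the fraction of Rab7 retained. Expect extraction to remove about half the Rab7 and flotillin while leaving dynein bound, giving 1/0.5 = 2 with no motor gained.

**2. How should she measure motor amount?**

She should match samples by optical density at 600 nm against a bead standard curve, then report each protein separately within the blot's linear range. Laboratories differ on retention, so she should check it across 10–30 mM, confirming extraction with filipin.

**3. How could transport fail if dynein stays?**

Dispersed motors cooperate poorly. She should trace dynein staining around at least 20 phagosomes per condition, blind. An unchanged mean with a lower standard deviation along each trace suggests dispersal. Poor teamwork predicts fewer movers, normal speeds and briefer optical-trap stalls. Treated motor-coated beads test for direct inhibition. Before blaming dispersal, she also needs a treatment such as purified lipophosphoglycan, verified to preserve cholesterol, Rab7 and dynein.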